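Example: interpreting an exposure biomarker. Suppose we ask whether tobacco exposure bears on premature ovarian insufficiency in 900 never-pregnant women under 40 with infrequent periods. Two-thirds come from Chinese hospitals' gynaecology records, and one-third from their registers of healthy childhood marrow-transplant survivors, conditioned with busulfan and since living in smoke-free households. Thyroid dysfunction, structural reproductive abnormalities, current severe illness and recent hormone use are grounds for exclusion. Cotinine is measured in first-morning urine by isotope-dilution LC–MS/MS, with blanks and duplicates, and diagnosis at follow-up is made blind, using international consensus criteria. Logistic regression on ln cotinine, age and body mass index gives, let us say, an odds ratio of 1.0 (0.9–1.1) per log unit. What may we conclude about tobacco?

I first wonder about imbalances in age and body mass index, but both are modelled, and any remainder should be modest. Cotinine's half-life of under a day also makes it a noisy measure of years of exposure, although household habits persist enough to preserve some signal.

The recruitment worries me much more. Busulfan destroys follicles, which are never replaced, and healthy survivors can pass every exclusion. I would roughly expect ovarian insufficiency in half or more of these 300 women, against perhaps 10–20% of the 600 clinic patients. That is at least 150 cases against 60–120. Their smoke-free homes also put survivors at low cotinine, perhaps severalfold below a clinic group in which passive smoking is common. Most cases therefore cluster at low exposure for a reason unrelated to tobacco. A fourfold or greater difference in odds across one or two log units could easily cancel a tobacco odds ratio of 1.2–1.5 per unit.

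I cannot conclude that tobacco has no effect. The narrow interval surrounds an estimate probably biased downwards, so harm may be hidden, though it is not proved. I would refit in the gynaecology patients alone, excluding any with gonadotoxic treatment, and report the survivors separately.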